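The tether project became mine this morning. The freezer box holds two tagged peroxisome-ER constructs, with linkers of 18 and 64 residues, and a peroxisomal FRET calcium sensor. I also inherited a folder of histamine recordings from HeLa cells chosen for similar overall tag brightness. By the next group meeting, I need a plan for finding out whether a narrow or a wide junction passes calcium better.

Each of these traces comes from peroxisomes held by native ACBD5 plus whatever synthetic tether reached them. The native contacts could carry a feeble construct. Meanwhile, the linker can affect both delivery and whether peroxisomes crowd around the nucleus. If my short construct targets badly, I could wrongly blame a narrow junction, however well overall brightness matches.

So I need a rescue experiment with six conditions: short, long and non-bridging, each with control or ACBD5 siRNA. For Thursday imaging, siRNA goes in on Monday, and tether and sensor plasmids on Wednesday.

I will confirm knockdown on a blot and track peroxisomes every 50 ms, expecting detachment to speed them up. Those movies must come first, because stimulation slows movement.

The images deserve particular care. For each cell I need the proportion of tag on peroxisomes and how far they lie from the nucleus. I will pair cells by peroxisomal tag intensity, staying where the constructs overlap.

Next comes 100 µM histamine in calcium-free buffer, then recovery, then 1 mM calcium. Losing ACBD5 should cut the ER-fed response and leave most of the entry-fed one. I will tabulate baseline, peak and peak minus preceding baseline, so that a lower starting ratio cannot pass for a higher peak. Sister dishes get a cytosolic sensor.

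My test is the interaction between tether and siRNA, with independent transfections as my n. Does it hold among cells with similar targeting and position?

Even if it does, I can only claim a width effect with electron micrographs showing different gaps, and with targeting, position, contact extent and cytosolic responses comparable. Until then I will write "construct effect". Stiffness, or channels being squeezed out, could matter too.

Little evidence backs this yet, and the matching has not been validated. I will propose a pilot for effect sizes and promise no ideal gap.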